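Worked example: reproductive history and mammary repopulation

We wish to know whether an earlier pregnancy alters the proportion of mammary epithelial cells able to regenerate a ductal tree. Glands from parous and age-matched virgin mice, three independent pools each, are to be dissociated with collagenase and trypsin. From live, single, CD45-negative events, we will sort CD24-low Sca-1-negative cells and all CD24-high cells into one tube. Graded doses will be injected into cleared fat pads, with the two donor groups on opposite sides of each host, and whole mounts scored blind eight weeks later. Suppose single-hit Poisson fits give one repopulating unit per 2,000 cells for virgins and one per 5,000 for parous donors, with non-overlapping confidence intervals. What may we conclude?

My first question is whether the sorted tube represents the epithelium equally well in both groups. Injecting opposite sides of one host cancels host hormones and receptivity, but it cannot cancel anything that happened during digestion or sorting.

Could the gate miss repopulating cells in parous glands? CD24-high cells cover the luminal compartment, whatever their Sca-1 status, and CD24-low Sca-1-negative cells cover the basal compartment, where most repopulating activity lies. What is discarded is largely non-epithelial. To turn one in 2,000 into one in 5,000, parity would have to move about 60% of the otherwise recovered units outside the gate. That would take a wholesale shift of the basal population, which should be obvious on the sort plots. Trimming its edges would not do it.

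I also wonder about dilution, since involution remodels the stroma and could change what the digest releases. But if the virgin sample were nearly pure, about 60% of the parous sample would have to be contaminants. CD45 exclusion removes leukocytes, and most fibroblasts and endothelial cells are CD24-negative or Sca-1-positive, so that is implausible. Basal cell release might differ somewhat, but I see no reason to expect a selective 2.5-fold loss from fully involuted glands digested alike.

I would conclude that an earlier pregnancy lowers the proportion of mammary epithelial cells able to regenerate a ductal tree in this assay, by an estimated 2.5-fold, to about 40% of the virgin frequency. Because basal and luminal cells were collected together in their recovered proportions, this reasonably describes the epithelium as a whole. It does not establish fewer units per gland, which requires total epithelial yields, nor distinguish a smaller basal share from poorer engraftment per basal cell.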